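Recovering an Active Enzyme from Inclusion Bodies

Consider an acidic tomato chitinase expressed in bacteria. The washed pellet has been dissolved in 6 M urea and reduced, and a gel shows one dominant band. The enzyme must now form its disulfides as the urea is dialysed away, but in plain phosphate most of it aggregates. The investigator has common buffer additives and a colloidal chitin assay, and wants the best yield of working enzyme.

Most workers would mix arginine with the other ingredients and adjust the finished solution to pH 8. That final adjustment can discard part of the additive's benefit. At 20–50 mM, arginine free base carries 20 mM phosphate to approximately pH 10–10.5, where greater net charge and quicker disulfide reshuffling may favour folding over aggregation. The hydrochloride salt causes no such shift.

Instead, fix the pH of the phosphate at 8.0 beforehand, add the free base to 50 mM, and record the cold pH without altering it. Prepare comparison baths by titrating portions to pH 9 and 8. Dilute the protein stepwise to at most 0.5 mg/mL and dialyse a small sample in each, overnight and then for 6–12 hours in fresh buffer. Centrifuge, assay at a common pH, and adopt the condition giving the most total activity.

The comparison is essential because the supporting evidence is narrow, and many proteins need no extra alkalinity. Use fresh urea and keep exposure cold and brief. Proteins that are alkali-sensitive, or isoelectric near pH 10, are unsuitable.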